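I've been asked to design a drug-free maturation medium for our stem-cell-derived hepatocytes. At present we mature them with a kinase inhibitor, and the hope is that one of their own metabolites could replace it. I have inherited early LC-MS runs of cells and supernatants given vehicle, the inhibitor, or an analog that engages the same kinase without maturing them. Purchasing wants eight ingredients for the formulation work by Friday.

The whole formulation depends on those eight. Buying the biggest risers could get me eight irrelevant drug responses, so I'll favor whatever the inhibitor shifts relative to both controls while the analog stays near vehicle. Drops count equally, since cells may be releasing the very ingredient I need. Dilution could hide that release from the peak picker. I'll integrate each candidate's mass and retention time in the raw supernatant files without a cutoff, promoting rises and keeping nondetects. Precedent is slim, so I'll confirm maturation and viability across doses before blending anything.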